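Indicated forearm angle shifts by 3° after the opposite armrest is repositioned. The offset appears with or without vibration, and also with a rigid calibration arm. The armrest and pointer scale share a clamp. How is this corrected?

Mount the pointer scale on its own rigid support, separate from the armrest clamp. Since the offset appears with a rigid calibration arm, it is mechanical, and repositioning the armrest is almost certainly shifting the scale through the shared clamp.

1. Confirm this by holding an inclinometer on the scale while you loosen, move and retighten the armrest. If the scale stays put, check the test arm's support and the baseboard for movement.
2. Fix the scale independently, with its pivot aligned with the elbow axis, and zero it against a level.
3. Check three or four known angles with the calibration arm, then repeat after moving the opposite armrest several times, including with an arm's weight on it. Aim for agreement within about 0.5°.
4. Draw a witness mark across the mount so that any slip is visible, and check one known angle before each session.

If the clamp must stay shared, set the armrest first and recalibrate after every adjustment, or read the angle from an inclinometer fixed to the pointer itself.

Existing readings can be corrected by subtracting the measured offset, provided it is repeatable and you know the armrest position for each trial. Differences between vibrated and unvibrated trials at the same clamp setting need no correction, because a constant offset cancels.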